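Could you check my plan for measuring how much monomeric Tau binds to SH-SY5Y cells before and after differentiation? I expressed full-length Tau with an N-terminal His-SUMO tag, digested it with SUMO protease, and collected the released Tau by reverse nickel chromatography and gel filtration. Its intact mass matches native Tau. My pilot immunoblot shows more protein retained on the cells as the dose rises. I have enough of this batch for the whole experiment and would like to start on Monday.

Go ahead with this batch. An N-terminal tag is a concern when something bulky, such as APEX2, is still attached as Tau meets the cells. It can then abolish binding, apparently by covering a binding region near that end, which is why such fusions need to be compared with a C-terminal version. Your tag was cut off and separated, and the mass confirms it. An ordinary titration will answer your question, with no new constructs.

1. Prepare differentiated and undifferentiated cultures on the same coating. Include coated wells without cells, because Tau can stick to the dish.
2. Thaw a fresh aliquot of the monomer fraction, spin it, and measure its concentration.
3. Make a dilution series in cold serum-free medium, for example 0, 50, 100, 200, 400 and 800 nM.
4. Incubate the cells with it for 30 minutes at 4 °C to suppress endocytosis, then give every well the same cold washes.
5. Lyse the cells and immunoblot for Tau beside known amounts of your input, keeping all bands within the linear range.
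6. Calculate bound Tau at each dose as the amount in treated cells minus the amount in untreated cells of the same differentiation state. This matters because SH-SY5Y cells make their own Tau, and differentiation can raise its level. Check that the cell-free wells contribute little.
7. Normalize to cell counts from parallel wells, repeat with independent cultures, and plot both curves with their uncertainty.

Read the curves in the usual way. If one lies consistently above the other, those cells retain more Tau per cell under these conditions. Differentiation also changes surface area, so a higher curve need not mean a higher density of binding sites.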